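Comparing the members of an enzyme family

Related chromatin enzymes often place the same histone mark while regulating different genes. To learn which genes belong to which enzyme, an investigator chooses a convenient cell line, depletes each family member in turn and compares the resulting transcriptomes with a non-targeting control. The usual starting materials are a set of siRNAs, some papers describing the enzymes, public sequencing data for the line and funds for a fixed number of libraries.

Equal allocation assumes that every member is present, yet cancer lines can lack even broadly expressed regulators. HepG2, for example, carries NSD1 mRNA at no more than about 1% of the level of TBP, itself a modestly expressed gene. Knocking down such a target will probably yield only off-target effects and noise, while the unchanged mark suggests redundancy. Published phenotypes, which exist for NSD1 in HepG2, are no guarantee. Proceed as follows.

1. Screen control RNA-seq, preferably from two sources. Express each target and TBP as parts per million of the protein-coding total, and question values below about 1. Avoid percentile ranks, which flatter nearly silent genes.

2. Most importantly, test your own cells by RT-qPCR and immunoblot alongside a known positive line. Compare raw Ct values with a reaction lacking reverse transcriptase. Retain a target despite low RNA if its correctly sized band is lost on knockdown.

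3. Transfer libraries from undetectable targets to independent siRNAs or a double knockdown.

4. Investigate the missing enzyme in another line, or restore it alongside a catalytically inactive control.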